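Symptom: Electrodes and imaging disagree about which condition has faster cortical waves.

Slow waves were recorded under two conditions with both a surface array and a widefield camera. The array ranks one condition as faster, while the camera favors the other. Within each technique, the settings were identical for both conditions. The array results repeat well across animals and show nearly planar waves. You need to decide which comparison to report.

Possible cause: Widely spaced channels average over bends in a wavefront. Arrival-time gradients with different orientations partly cancel, which raises both apparent speed and planarity. The condition with more fine structure is inflated more and can overtake the other. Shared settings, repeatability and high planarity on the array therefore cannot clear it.

What to do:

1. Take the high-resolution movies for both conditions and spatially downsample their signals in stages to the array's spacing.
2. At each stage, detect upward transitions again and regroup them into waves.
3. From arrival times T, calculate v = 1/√((∂T/∂x)² + (∂T/∂y)²). From the phase optical-flow vectors u at those transitions, calculate planarity as P = ‖Σu‖/Σ‖u‖.
4. Plot speed, planarity, wave count and interwave interval against spacing, and compare the techniques where their spacings match.
5. Repeat with a second transition detector, since detector choice can also affect conditions unequally.

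Accept a ranking only if it survives toward finer spacing, and call it scale-dependent if the curves cross. Spacing may explain only part of the disagreement. Check for dose differences, and remember that calcium signals are slow and indirect.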